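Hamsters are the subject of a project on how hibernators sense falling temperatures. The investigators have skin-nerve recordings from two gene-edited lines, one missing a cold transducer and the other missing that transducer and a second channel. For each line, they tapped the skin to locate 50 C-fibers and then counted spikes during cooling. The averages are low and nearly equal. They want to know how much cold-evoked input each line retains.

Treat tapping as drawing independently from the mechanosensitive fibers. If a class has frequency p, the chance of missing it in n draws is (1 − p)^n, or approximately exp(−np). Setting this to 0.05 gives p ≈ 3/n. Fifty draws thus cannot exclude a class below about 6%.

Now let its members fire k times as many spikes as the average remaining fiber. Their share of all spikes is pk/(pk + 1 − p). For illustration, take p = 0.02 and k = 15, remembering that the average includes silent fibers. The class supplies nearly a quarter of the output, yet is missed over a third of the time. Lines with and without it would then look alike.

The remedy is to make detection depend on cold responsiveness. In every genotype, hold skin at 33–35°C to expose warm thresholds, pass ice just above it without contact, and apply controlled cooling to the units found. Screen at least 100 filaments per line.

Because this selection favors large k, prevalence must still come from tapping. Differences resting on a few fibers need pharmacological confirmation.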